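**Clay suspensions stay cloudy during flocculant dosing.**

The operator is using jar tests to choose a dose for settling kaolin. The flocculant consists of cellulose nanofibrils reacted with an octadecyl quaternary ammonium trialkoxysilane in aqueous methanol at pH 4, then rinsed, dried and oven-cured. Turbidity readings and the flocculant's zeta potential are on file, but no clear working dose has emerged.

**Likely cause.** The fibrils may never have become cationic, so adding more will not supply positive charge. Silane applied at pH 4 can rinse away before curing, probably because it condenses slowly. A negative zeta potential supports this diagnosis.

**Remedy.** Hydrolyze fresh silane for two hours at pH 8. Stir it with fibrils in 2:1 water/methanol for a day at room temperature, still at pH 8, before rinsing, freeze-drying and curing. Repeat the jar tests once ethanol-washed material reads positive. Check redispersion too, because this treatment produces some clumps.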